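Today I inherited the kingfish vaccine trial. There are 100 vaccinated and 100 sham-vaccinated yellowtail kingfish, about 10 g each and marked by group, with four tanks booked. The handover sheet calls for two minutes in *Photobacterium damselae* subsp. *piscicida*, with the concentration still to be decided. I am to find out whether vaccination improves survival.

Titration alone probably won't work, because intact kingfish mostly survive this dip, with erratic losses even at 10⁷ CFU/mL. I need an entry site to make mortality track dose. Once wounding is approved, I'll anesthetize every fish and make one 1–2 mm tail cut just before immersion. The evidence is slim, so I'll first pilot cut and intact spares at 10⁴–10⁷ CFU/mL, aiming for 60–80% mortality. Both groups can share all four tanks equally, since uninjured tankmates rarely become infected. Cut, sterile-bath fish in shared and separate water will show whether wounds change that.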